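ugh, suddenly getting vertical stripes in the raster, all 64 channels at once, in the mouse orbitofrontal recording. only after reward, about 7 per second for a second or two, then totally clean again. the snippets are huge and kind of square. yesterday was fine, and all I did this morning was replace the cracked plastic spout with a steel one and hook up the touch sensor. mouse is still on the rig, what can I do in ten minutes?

That's almost certainly lick artifact from the new spout and touch sensor. Mice lick at about 7 Hz, and each tongue contact connects the animal to the sensor circuit, giving a voltage step that saturates the amplifier and makes those square snippets.

Unplug the sensor lead at the spout, switch the sensor off, and give a few rewards while watching the raw trace. That takes about two minutes. If the stripes vanish, the sensor is responsible, so leave it off today. Capacitive and contact sensors both pass current through the mouse, and you're unlikely to tame that in ten minutes.

If the stripes remain, the steel itself is probably producing a junction potential or coupling in noise when the tongue touches it. Go back to plastic, using a trimmed pipette tip or a piece of tubing that extends far enough that the tongue can't reach metal. Make sure the end is smooth and in the same position. If anything is left after that, check that you didn't loosen the ground or reference wire this morning. Don't ground the spout with the sensor attached, since that usually disables detection and can enlarge the artifact.

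If the task needs licks to trigger reward, use an infrared beam if one is ready to go. Otherwise, deliver reward automatically if the experiment allows it, and score licks from video with a sync LED in view. An optical detector is also the best permanent fix.

For what you've already recorded, note the time of the change and keep the broadband. Find the events shared across channels and blank from a couple of milliseconds before each until the trace recovers, ideally before filtering and sorting. Median referencing won't rescue clipped samples. Treat those gaps as missing time when computing rates, or you'll create a false dip after reward, just where orbitofrontal responses are interesting.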